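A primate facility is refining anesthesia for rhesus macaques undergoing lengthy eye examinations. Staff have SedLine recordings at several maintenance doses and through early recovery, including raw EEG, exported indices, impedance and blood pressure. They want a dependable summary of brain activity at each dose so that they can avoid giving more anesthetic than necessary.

The procedure follows from how a recording acquires artifact flags.

1. Movement contaminates EEG, so waking animals generate flags. Still animals with continuous anesthetic EEG generate almost none. This makes deleting flagged epochs look harmless.

2. At greater depth, the cortex falls silent between bursts. In dogs, SedLine sometimes flags this silence too. Background noise may be taking over the trace, but that explanation is untested. High artifact can therefore arise at either end of the depth range.

3. Silence is flagged inconsistently. When dogs are most suppressed, average artifact may be several times the awake value under sevoflurane, yet lower than awake under isoflurane or propofol. The reason is unknown. Low artifact thus cannot exclude heavy suppression, and neither index converts into the other.

4. Other signals must separate the causes. Align raw EEG, suppression ratio and muscle activity, and plot artifact against both indices within each macaque. High muscle activity suggests movement, and poor impedance suggests an electrode fault. A nearly flat trace with neither suggests suppression, which calls for reviewing dose and blood pressure.

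5. Exclusion matters most. If half a recording is suppressed and half of that suppression is deleted, the remainder appears only one-third suppressed. An excessive dose would look milder than it is, so retain flagged stretches that show suppression.

6. Because the monitor's own ratio also needs checking, mark suppressed periods throughout the raw trace and compute 100 × suppressed time / total time. Compare the two values.

7. Animals can differ widely at depth, so summarize each macaque at each dose before averaging. State the data lost per dose, and show results with and without exclusion.

8. These expectations rest on few dogs, with depth entangled with elapsed time and low blood pressure, and macaques may differ. Test them in the recovery recordings. If artifact falls as continuous EEG returns, with electrodes untouched, suppression was probably being flagged.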